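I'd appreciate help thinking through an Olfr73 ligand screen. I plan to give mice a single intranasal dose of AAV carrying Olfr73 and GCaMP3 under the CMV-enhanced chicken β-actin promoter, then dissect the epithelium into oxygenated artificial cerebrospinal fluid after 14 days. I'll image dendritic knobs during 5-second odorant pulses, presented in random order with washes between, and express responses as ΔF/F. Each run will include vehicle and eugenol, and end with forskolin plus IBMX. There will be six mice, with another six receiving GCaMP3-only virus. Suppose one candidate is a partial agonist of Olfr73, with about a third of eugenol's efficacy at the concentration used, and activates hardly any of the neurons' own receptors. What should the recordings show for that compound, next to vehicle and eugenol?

Virally delivered Olfr73 borrows the olfactory neuron's own transduction machinery. Ligand binding activates Golf and adenylyl cyclase III, cAMP opens cyclic nucleotide-gated channels, and calcium entry brightens GCaMP3 in the knob. Each transduced neuron also keeps its native receptor, but those differ from cell to cell, so an Olfr73 ligand stands out by activating many knobs in common.

Odorant receptors have some activity without ligand, and overexpression could raise resting calcium slightly. To hide a partial agonist, however, that activity would have to push the neurons or the indicator close to saturation, or produce fluctuations as large as the responses. That is unlikely, and clear responses to eugenol and forskolin plus IBMX will confirm that there is room to respond. Each knob's baseline is also shared by all three stimuli, while spontaneous events will not line up with randomly ordered pulses. Basal activity should therefore leave the ranking intact.

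The candidate should give a reproducible, stimulus-locked rise in ΔF/F that is clearly above vehicle and smaller than the eugenol response. It should appear in the same knobs that respond to eugenol, rising within seconds and decaying after washout, although the weakest responders may fall below detection. Roughly a third of the eugenol amplitude is a reasonable starting expectation, but amplification in the cascade and GCaMP3's nonlinearity mean that the ratio need not match receptor efficacy exactly. Vehicle should stay essentially flat, and forskolin plus IBMX should give a large response in healthy neurons.

In the GCaMP3-only mice, the candidate should look like vehicle in nearly every knob, while eugenol will activate a small minority through native receptors. That contrast assigns the candidate's response to Olfr73. Compare it using the mouse as the unit of replication, then run a concentration series, in which a partial agonist should plateau below eugenol's maximum.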